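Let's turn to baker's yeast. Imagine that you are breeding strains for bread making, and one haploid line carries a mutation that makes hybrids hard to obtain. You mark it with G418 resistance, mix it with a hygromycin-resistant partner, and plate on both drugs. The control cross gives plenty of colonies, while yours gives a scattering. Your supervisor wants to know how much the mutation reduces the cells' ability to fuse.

Think about what each colony had to accomplish. Two cells fused, and then their product grew. Your count multiplies those two probabilities. Baker's yeast normally merges its nuclei promptly, so a zygote that fails at that step may contain both markers and never found a colony. Even fungi that can live as dikaryons are vulnerable. In Cryptococcus deneoformans, one parent lacking the nuclear fusion gene KAR5 costs you roughly two thirds to three quarters of the colonies, although mutant cells fuse normally.

First, confirm when nuclei merge in your strains. Label the parental nuclei in different colors and look for a single nucleus containing both. One nucleus alone proves nothing, since an unmated cell has that too.

Second, pilot a dilution series, including plates with three to four times more cells. That allowance comes from a few Cryptococcus backgrounds, and your yeast may need much more.

Third, run crosses with neither, one and both parents mutant on the same day. You cannot count on a healthy partner to supply what is missing.

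Fourth, divide double-resistant colonies by colonies on drug-free agar, allowing for dilution. Divide the mutant frequency by the control frequency, and call that R.

Fifth, and this matters most, look at fusion directly. Make one parent's cytoplasm fluorescent, find about 100 mating pairs, and count those in which both partners glow. Cryptococcus is scored at 24 hours, but baker's yeast mates within a few, so time this by your control. The mutant fraction divided by the control fraction is F, and that answers your supervisor.

Finally, compare them. Low F means fusion really is impaired. Normal F with low R points to trouble afterward, and R/F estimates relative outgrowth if pairs form equally often. That is still an inference, so look for zygotes with unfused nuclei and follow some individually to see whether they grow.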